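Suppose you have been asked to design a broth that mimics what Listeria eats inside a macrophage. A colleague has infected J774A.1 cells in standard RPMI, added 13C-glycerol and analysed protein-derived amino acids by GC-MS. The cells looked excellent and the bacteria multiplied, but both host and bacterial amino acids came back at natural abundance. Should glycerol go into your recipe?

You cannot tell yet. Look at the host fraction. The tracer has to pass through the macrophage, and you have no sign that it got in. Standard RPMI contains 11 mM glucose, and in these cells even 2.5 mM can abolish labelling from glycerol. Blocked uptake is a possible explanation, although the evidence is thin and the threshold unknown.

So repeat the experiment before writing your recipe. These macrophages suffer without glucose, and you protect them by keeping the withdrawal short. Grow them normally, wash them at infection, and give them glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Keep glucose out of every later medium change. Stop at about six hours, and check viability and bacterial counts against a glucose-fed infection.

Then measure the two protein fractions separately, correcting for natural abundance. If bacterial enrichment clearly exceeds the host's, especially in aspartate, which Listeria makes itself, glycerol is a reasonable ingredient. Do not set its concentration from that enrichment, though, because removing glucose may exaggerate its importance.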